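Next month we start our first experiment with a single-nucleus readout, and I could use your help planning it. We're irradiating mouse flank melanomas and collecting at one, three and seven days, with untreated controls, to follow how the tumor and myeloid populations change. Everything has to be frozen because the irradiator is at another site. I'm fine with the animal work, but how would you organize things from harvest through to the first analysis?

I'd freeze everything identically, then isolate nuclei in batches that mix the groups.

1. Use four or five mice per group, ideally with sham controls at each timepoint, since growth alone changes myeloid populations.
2. Snap-freeze several 25 to 50 mg pieces per tumor within ten minutes, and fix a slice for histology. Ship on dry ice and store at −80°C.
3. Pilot spare untreated and day-seven tumors, checking RIN (ideally at least 7), myeloid recovery and melanin carryover.
4. Pool regions within each tumor, lyse on ice for about five minutes with RNase inhibitor, and filter. If dirty, sort on DAPI, keeping all ploidies.
5. Target 8,000 to 10,000 nuclei per tumor at 30,000 reads each.
6. Count intronic reads and remove ambient RNA and doublets. Check QC losses by group, since default cutoffs can discard irradiated cells. Dying tissue can raise mitochondrial fractions, so try a ceiling near 50%, keeping high-mitochondrial clusters if lineage markers and cleaved caspase-3 staining support them.
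7. Inspect clusters before any batch integration, which can hide treatment effects, and compare pseudobulks by cell type with mice as replicates.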